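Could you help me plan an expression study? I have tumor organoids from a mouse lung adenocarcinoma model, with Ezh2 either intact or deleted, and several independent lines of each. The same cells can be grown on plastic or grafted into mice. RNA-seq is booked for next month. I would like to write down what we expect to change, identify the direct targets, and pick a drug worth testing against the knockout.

The genes that respond will depend on how you grow the cells. Hox derepression is the natural prediction, and it fits monolayers, but null lung tumoroids keep H3K27me3 at Hox and other master-regulator promoters while losing most other peaks.

1. Write predictions for the organoids specifically. Expect silent Hox clusters in both genotypes and increases in lineage genes that lose the mark, such as Foxp2. Do not make Hox your positive control.

2. Sequence monolayers and freshly sorted tumor cells too, and compare null with wild type separately in each system. Signatures can move in opposite directions and cancel when pooled. Measure S-phase fractions as well. Slower division might let EZH1 maintain the remaining marks, although this is unproven.

3. Read the raw Hox counts before filtering. Report silent genes as unexpressed and leave their fold changes uninterpreted.

4. Verify deletion by blotting for EZH2 and total H3K27me3. A complete knockout can have no Hox expression.

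5. Map H3K27me3 in organoids of both genotypes. Take genes upregulated in both organoids and sorted tumors, at log fold change above 0.5 and FDR below 0.05, and keep those whose peaks vanish or fall at least twofold. Expression alone is insufficient, since most altered genes may show no such loss.

6. Restore EZH2 in the null cells. A methylation-dependent target should be repressed by the wild-type enzyme but not by a catalytically inactive mutant.

7. Test drugs in 3D and in grafts. BET inhibitors are reasonable candidates, and monolayers can miss the knockout's greater sensitivity. Match treatment durations so that timing cannot explain a difference.

The Hox expectation rests on one KRAS-driven, Trp53-null model, and medium may contribute alongside geometry, so check it against your own counts and peaks. Do not extend it untested to other tissues, Eed or Suz12 deletion, or EZH2 inhibitors.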